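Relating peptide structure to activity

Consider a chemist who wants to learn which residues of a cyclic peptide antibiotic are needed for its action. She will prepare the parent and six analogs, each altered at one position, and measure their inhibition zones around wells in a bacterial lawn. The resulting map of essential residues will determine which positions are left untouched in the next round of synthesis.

The usual approach compares all compounds at one high loading and calls a residue essential if changing it abolishes the zone, but a blank at that loading need not mean lost activity. At least one cyclic peptide inhibits at a low dose and gives no zone at ten times its optimum. An analog behaving likewise would put a false essential residue on the map. Neither the cause nor the prevalence of this effect is known, so each family must be checked.

Begin with the parent at 0.05, 0.5, 5, 50 and 100 µg per well, diluted from one stock into a constant volume, with triplicates and solvent controls. Analogs can first be compared at the parent's best dose, but any that appear inactive need the full series.

When zones decline, locate both ends of the active range with intermediate doses, and confirm high-dose blanks on the same plate as an active dilution. Tabulate the lowest active, best and highest active doses. Score a substitution as abolishing activity in this assay only when every dose is blank.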